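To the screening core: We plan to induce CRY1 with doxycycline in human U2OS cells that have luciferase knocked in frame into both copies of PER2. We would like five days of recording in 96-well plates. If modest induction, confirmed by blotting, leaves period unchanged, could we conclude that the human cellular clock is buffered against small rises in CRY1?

Reply: You would be inferring how a natural protein behaves from a single modified version. Anything bulky joined to a protein can interfere with its contacts, so a null may belong to the construct. Binding assays suffer from this when a functional protein, coupled randomly to dye-carrying vesicles, appears inert, probably because it loads poorly or faces the wrong way.

All your PER2 would carry luciferase, and PER2 binds CRY1. Apparent buffering might therefore be a peculiarity of your reporter line.

Mouse suprachiasmatic slices give grounds for concern. A CRY1 dose that looks ineffective with the PER2::Luc fusion clearly lengthens period with the transcriptional reporter pCry1-Luc, and higher doses have up to double the effect. The mechanism is unsettled, and your cells may differ. Please also send the parental cells carrying a transcriptional reporter. We would run both on one plate at matched CRY1 levels, including the low one. Claim buffering only if period also holds steady with native PER2.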